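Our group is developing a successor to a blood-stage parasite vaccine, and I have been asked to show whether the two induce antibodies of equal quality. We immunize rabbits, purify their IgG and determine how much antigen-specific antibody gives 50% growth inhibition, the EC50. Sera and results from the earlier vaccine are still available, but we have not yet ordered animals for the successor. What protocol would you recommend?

Immunize a fresh group with the earlier vaccine in the same study as its successor. Cohorts given an identical vaccine can differ two- to threefold in EC50, even after normalization to specific IgG. That difference travels with the sera, so reassaying them cannot remove it. Evidence for the shift is narrow, its cause is unknown, and matching breed and schedule is not a proven remedy.

1. Randomize one batch of rabbits among successor, earlier vaccine and negative controls. Repeat the earlier vaccine's original regimen, and keep the facility, period and final-dose-to-bleed interval the same.

2. Set an equivalence margin before ordering. Choose n per group so that t × s × √(2/n) is well below the log of that margin, where s is the between-animal standard deviation of log EC50 and t is Student's critical value.

3. Quantify all samples together against one tag-free antigen. Convert ELISA units to mass by regression against affinity-purified specific IgG.

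4. Titrate purified IgG from each animal, balancing groups across plates. Add individual stored samples as a bridging group, never pooled with the fresh comparator.

5. Multiply each well's total IgG by the animal's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per animal. Record lower bounds for those never approaching 50%.

6. Report the geometric mean EC50 ratio and confidence interval from the concurrent groups alone. Claim equivalence only if the interval lies within your margin.

7. Compare the stored samples with their original results to look for drift or storage damage. If they agree, a gap between stored and fresh comparator samples suggests a cohort or vaccine-lot effect.

If you cannot include the fresh group, call the comparison exploratory, since a cohort shift could create or conceal a difference.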